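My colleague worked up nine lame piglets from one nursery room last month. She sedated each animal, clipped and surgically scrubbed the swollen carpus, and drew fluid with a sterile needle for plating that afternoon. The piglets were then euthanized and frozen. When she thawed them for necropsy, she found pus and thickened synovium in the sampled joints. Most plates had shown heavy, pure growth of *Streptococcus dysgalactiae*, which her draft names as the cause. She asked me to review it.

The usual reading takes growth from a diseased joint as its cause, which can mislead when swabs pass through thawed skin and collect its bacteria. That situation calls for 70% alcohol before flaming, with normal-looking joints sampled first as controls. Her cultures, however, came from fluid drawn aseptically while the piglets were alive. Freezing and thawing happened afterward and could not have affected the plates. Heavy, pure growth of a recognized pathogen, backed by matching lesions, supports her diagnosis. I recommended sending the report as written.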